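Change leucine 95 to aspartate in Rev, an RNA export protein from a horse virus, and its copies stop sticking together. But the protein also fails to gather in the nucleus, where it collects its cargo. Export then collapses even for RNAs that need little self-association. An alteration chosen for one effect has had two, and the intended one takes all the blame.

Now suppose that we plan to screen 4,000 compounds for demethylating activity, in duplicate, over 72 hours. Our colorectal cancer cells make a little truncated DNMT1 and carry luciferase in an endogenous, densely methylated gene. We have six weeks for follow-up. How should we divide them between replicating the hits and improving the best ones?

That schedule depends on what a hit means in cells with a damaged protein. As with Rev, damage aimed at one job can reach another housed in the same molecule. Here the intended job is maintaining methylation, and the second is recruiting repressors that modify histones. Credit all the light to demethylation, and we could spend six weeks on compounds that reproducibly do something else.

In these cells, a methylated promoter is not securely silenced. EZH2, EED or class I HDAC inhibitors alone can raise the reporter roughly tenfold or more with methylation unchanged, probably because the truncated protein is a poor scaffold. Parental and UHRF1-hypomorphic cells respond far less.

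Rev's second defect can be partly repaired with a localization signal, but ours is unproven, so we sort the hits instead. Give the first weeks to dose series beside parental cells and to bisulfite sequencing of the promoter. Add a UHRF1-hypomorphic counterscreen if hits are plentiful, and book chemistry time only for compounds that lower methylation.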